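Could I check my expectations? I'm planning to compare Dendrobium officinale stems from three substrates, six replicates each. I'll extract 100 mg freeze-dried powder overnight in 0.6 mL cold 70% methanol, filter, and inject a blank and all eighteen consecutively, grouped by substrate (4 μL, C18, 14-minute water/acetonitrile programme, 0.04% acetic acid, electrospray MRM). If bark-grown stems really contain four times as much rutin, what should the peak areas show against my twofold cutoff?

Let's follow the rutin from powder to peak. It dissolves well in aqueous methanol, is reasonably stable in the cold and is retained on C18, so a 4 μL injection should give a usable peak. With the same mass and volume throughout, incomplete recovery largely cancels when we take the ratio.

The first thing we should weigh is run order. Because the samples are grouped by substrate, any drift in sensitivity looks like a substrate effect. To drag fourfold below twofold, though, the response would have to change by more than a factor of two between blocks, and in the unfavourable direction. Nineteen injections take about five hours, over which a settled instrument might drift by roughly 5–20%. Even a 20% loss during the bark block leaves us at 3.2-fold. Retention shifts over that time should be seconds, comfortably within a normal MRM window.

We should also ask whether area stays proportional to concentration, since this is a concentrated extract and electrospray can saturate or be suppressed by co-eluting material. All the samples are stems of one species, so suppression should be broadly shared, and most sugars elute well before rutin. Some compression of the larger peak is possible, but we would have to lose half the response per unit of rutin to reach the cutoff. That is unlikely unless the peak is well beyond the linear range, which a fivefold dilution of one bark extract would reveal.

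So we should expect bark peak areas about four times those of the comparison group, roughly three- to fivefold in practice, or a log2 difference near 2 against your cutoff of 1. Rutin should pass clearly. Interleaving the substrates costs nothing and would protect metabolites near the cutoff, but the grouped order is unlikely to hide a difference this large.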